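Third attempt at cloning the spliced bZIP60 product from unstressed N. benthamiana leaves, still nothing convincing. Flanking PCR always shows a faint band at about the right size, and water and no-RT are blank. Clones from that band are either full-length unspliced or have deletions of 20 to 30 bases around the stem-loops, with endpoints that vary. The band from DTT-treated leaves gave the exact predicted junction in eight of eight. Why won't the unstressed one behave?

Most likely the faint band is largely a PCR artefact, and real spliced transcript is absent or too rare in unstressed leaves to turn up in a few clones. IRE1 cuts at fixed positions, as your DTT clones show, so variable endpoints point to something else.

- PCR can make a faint, reproducible spliced-size band from entirely unspliced bZIP60, probably because the polymerase skips the double hairpin. Water and no-RT controls lack that template, so they don't exclude it. A proofreading enzyme with 3 to 5% DMSO and about 28 to 30 cycles may help, but may not remove it.
- Reverse transcriptase may also skip across the folded stem-loops. Denature the RNA and primer at 65 °C for five minutes, then use a thermostable enzyme at 55 to 60 °C with a gene-specific primer.
- The full-length clones are probably carryover from the abundant neighbouring band. Purify on 8 to 10% polyacrylamide for cleaner separation.

The quickest check is to amplify genomic DNA or a sequenced unspliced clone alongside your cDNA, under identical conditions and diluted to give a similar unspliced yield. Neither contains spliced molecules, so if the faint band appears, PCR can generate it, and only signal clearly above that background suggests splicing. If it doesn't appear, make an in vitro transcript of the unspliced insert, treat it with DNase and run it through RT-PCR. A band appearing only then implicates the RT. Short direct repeats at your deletion endpoints would also support skipping.

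If you still want to look for basal splicing, I'd use a primer spanning the exact spliced junction, with only its last few bases across the join. Check that the unspliced clone stays negative, and use diluted DTT cDNA as the positive. Because the primer supplies the junction, sequencing that product won't prove splicing. For that, cut the unspliced product with an enzyme unique to the intron, if there is one, then reamplify and clone. This enriches artefactual deletions too, so treat the unspliced control the same way. Alternatively, deep sequence the flanking amplicon and count exact junctions against the unspliced transcript control, keeping DTT products well away.

If exact junctions don't exceed that background, report no splicing detected above background, which doesn't exclude a lower level. If you only need the spliced construct, use a DTT clone.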